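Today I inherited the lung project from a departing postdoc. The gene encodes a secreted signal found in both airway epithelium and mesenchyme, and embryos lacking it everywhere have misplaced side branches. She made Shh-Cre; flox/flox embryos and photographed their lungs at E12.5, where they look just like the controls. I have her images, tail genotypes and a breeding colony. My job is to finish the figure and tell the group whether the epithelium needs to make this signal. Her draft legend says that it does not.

What do these pictures establish? They show that one genotype looks normal at one age. Shh-Cre acts early, but nothing here tells me how thoroughly it removes this particular allele. A minority of intact cells might secrete enough signal for their neighbors, so poor deletion would produce exactly these pictures.

My first job is therefore to measure loss in the epithelium during branching. I will quantify the floxed exon in sorted cells or probe within it on sections. A Cre reporter would only tell me about the reporter locus. For a deleted allele fraction p, the share of null cells runs from max(0, 2p − 1) to p. If I get 0.7, then 30–60% of cells still carry a functional copy.

Next I will set up Sox9-Cre, with Cre-only controls. It feels backward to try a later driver, but it could delete more completely and expose a phenotype. If deletion is partial, I will also consider a flox/null cross, which needs only one recombination per cell.

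The global mutant tells me to score the angles and size-normalized spacing of identified branches. I will do that at E12.5, E13.5 and E14.5 and record the fraction of embryos affected. I must concentrate on branches formed after each driver starts, since the primary ones may be spared.

Should the crosses disagree, I will compare where and how efficiently each deletes. Sox9 is also expressed in airway cartilage precursors, so I would have to exclude an effect there. Other groups' experience is mixed, and I need to check both drivers without assuming that either is better.

Meanwhile, the legend will read: "No branching defect was detected in Shh-Cre; flox/flox lungs at E12.5. Deletion may be incomplete, so an epithelial requirement is not excluded." I will only use "dispensable" after showing timely, near-complete loss, ideally with both drivers agreeing.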